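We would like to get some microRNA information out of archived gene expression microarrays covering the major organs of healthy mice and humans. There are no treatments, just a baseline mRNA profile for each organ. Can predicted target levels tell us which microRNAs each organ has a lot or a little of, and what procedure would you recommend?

You can nominate abundant microRNAs, but don't produce a list of absent ones. In both species, targets that run low indicate higher average microRNA levels, with heart as the exception. Repression makes the converse sound obvious, yet in mouse organs, microRNAs whose targets run high show no detectable shortage relative to those whose targets don't move. Human organs seem to behave likewise.

For each organ, retain genes called present, or the brighter half if calls are missing. Pool microRNAs by their target-recognition seed and use TargetScan's conserved predictions, requiring more than 50 expressed targets per family. All expressed predicted targets form your reference.

Give each family up to three votes. Two come from one-sided Wilcoxon rank sum and Welch tests for reduced log expression, each at p < 0.1. The third comes from the ratio of targets below to targets above the reference median, awarded to about as many leading families as pass a test. Two votes earn a place on the shortlist.

Use direct microRNA assays for heart, for any claim of scarcity and for the hits you intend to pursue.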